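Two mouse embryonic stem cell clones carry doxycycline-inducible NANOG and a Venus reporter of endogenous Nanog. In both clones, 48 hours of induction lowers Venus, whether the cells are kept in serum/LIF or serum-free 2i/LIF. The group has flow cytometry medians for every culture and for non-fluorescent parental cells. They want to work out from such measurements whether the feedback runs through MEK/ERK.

Make serum/LIF plus 1 µM PD0325901 (PD), without CHIR99021 (CHIR), the deciding condition. The reason follows from how the fluorescence arises.

Write the uninduced median as U = A + B, where A is autofluorescence and B is baseline reporter signal. Induction removes a fraction R of that signal, giving I = A + B(1 − R). Hence R = 1 − (I − A)/(U − A).

R reflects repression accumulated over two days. An ERK requirement predicts R near zero only if ERK stays off throughout. In 2i, however, CHIR brings phosphorylated ERK (pERK) back from around 8 hours after feeding, with no induction needed. Dependence and independence thus both allow positive R. PD alone sustains suppression, so there the predictions separate. This leads to the following procedure.

1. To isolate each drug's effect, adapt cells for two or more passages to serum/LIF containing nothing extra, PD, 3 µM CHIR, or both. Retain serum-free 2i.

2. To establish ERK exposure, blot pERK and total ERK at 1, 4, 8, 12, 16 and 24 hours after feeding, continuing through day two. Put PD and 2i on one membrane. Not every laboratory sees the same behaviour, so this check is essential. Wherever pERK recovers, titrate one inhibitor at a time until suppression holds.

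3. Because B changes with medium, measure paired I and U in each at 48 hours, with at least three biological replicates.

4. Because poor induction or a Nanog-low population also shrinks R, verify NANOG levels and induction in every arm.

5. Conclude dependence if R collapses under sustained suppression but stays positive where pERK recovers, as expected for Nanog. Confirm without CHIR, using 2 µM SU5402 or Fgf4 or Fgfr2 deletion. Conclude independence only if R survives suppression documented throughout.

Attributing the 2i response to residual ERK is still indirect. For a direct test, keep CHIR, remove the rebound with more PD or an ERK inhibitor, and remeasure R.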